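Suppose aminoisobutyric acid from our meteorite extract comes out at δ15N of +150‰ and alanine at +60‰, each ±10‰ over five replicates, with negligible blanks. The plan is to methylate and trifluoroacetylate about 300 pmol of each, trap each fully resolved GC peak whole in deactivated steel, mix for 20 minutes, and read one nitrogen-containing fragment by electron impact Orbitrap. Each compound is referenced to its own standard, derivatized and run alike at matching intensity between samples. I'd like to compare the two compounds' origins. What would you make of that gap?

I'd take the gap as real: 90‰, with a combined uncertainty of roughly 14‰. Could derivatization or trapping create it? You collect whole peaks, and matched standards largely cancel any remaining fractionation, so I can't see that supplying 90‰. The aminoisobutyric acid is clearly extraterrestrial, and the alanine is also well above ordinary biological values. That points to different nitrogen sources or histories, though it doesn't identify the reactions. Before assigning separate origins in space, I'd look at alanine's D/L ratio, since blanks don't cover the stone itself. Explaining the gap by terrestrial alanine would take roughly 60% contamination, giving a glaring L excess, so near-racemic alanine would settle that.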